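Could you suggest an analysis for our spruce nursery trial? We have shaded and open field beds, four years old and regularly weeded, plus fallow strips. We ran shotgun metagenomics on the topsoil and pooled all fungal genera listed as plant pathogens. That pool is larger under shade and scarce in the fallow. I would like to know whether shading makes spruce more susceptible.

Establish whose pathogens increased before considering susceptibility. Weeded beds keep their mosses and liverworts, and a single parasite of these could drive your pool. Fallow strips differ in microclimate, so they cannot reveal its host.

Divide each taxon's shaded-minus-open difference in mean share by the pool's difference. Verify the top contributors' identities and host ranges, then compare the shade effect with and without them. If it depends on another plant's specialist, you have no clear evidence about spruce. If spruce pathogens carry it, test susceptibility. Confirm hosts by sequencing ground cover and spruce tissues separately.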